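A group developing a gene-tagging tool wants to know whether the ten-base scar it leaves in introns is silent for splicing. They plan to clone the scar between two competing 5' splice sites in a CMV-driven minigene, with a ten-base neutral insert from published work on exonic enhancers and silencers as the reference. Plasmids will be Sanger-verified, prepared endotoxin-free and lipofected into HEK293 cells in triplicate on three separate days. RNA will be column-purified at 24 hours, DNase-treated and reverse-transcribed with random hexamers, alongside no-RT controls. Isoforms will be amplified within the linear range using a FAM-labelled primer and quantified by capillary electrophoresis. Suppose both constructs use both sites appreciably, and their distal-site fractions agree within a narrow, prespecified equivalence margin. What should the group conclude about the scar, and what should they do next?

Agreement between two constructs tells me that they behave alike, so I need to ask whether the assay could detect a difference and whether the reference is really inert. Both splice sites are used appreciably, which argues against a saturated reporter. Equal insert lengths control for spacing. Plasmid contamination is covered by DNase and no-RT controls, and any amplification advantage for the shorter isoform should apply similarly to both constructs. I would trust the measured equivalence.

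The reference worries me more. Its neutrality comes from work on exonic enhancers and silencers, but a sequence between competing 5' sites has two roles. It is exonic when the downstream site is chosen and intronic when the upstream site is chosen. Splicing regulators often act differently depending on which side of a site they bind, so a sequence that does little within an exon need not be inert just downstream of a donor. Ten bases also create new motifs at their junctions with the flanking sequence. Nothing stated shows that this insert is neutral in this position, and the scar and reference could both shift splicing by a similar amount.

Would an empty reporter resolve that? It would not do so cleanly, because removing ten bases changes the distance between the sites. Several unrelated inserts of the same length would give a better baseline, since they are unlikely to share an activity.

I also consider how far the result travels. A real scar will have different neighbours, and could complete a cryptic splice site or disturb a branch point that this reporter never presents.

I am fairly confident the group can conclude that the scar matches this reference in this reporter, but calling it silent risks overstatement. I would take two further steps. They should compare it with a small panel of unrelated ten-base inserts in the same position, and then compare splicing of scarred and unedited alleles at representative introns they intend to tag.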